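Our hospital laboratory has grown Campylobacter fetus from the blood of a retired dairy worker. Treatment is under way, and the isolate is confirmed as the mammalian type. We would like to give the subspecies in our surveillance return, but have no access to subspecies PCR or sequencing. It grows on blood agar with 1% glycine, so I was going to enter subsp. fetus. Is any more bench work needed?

Yes. Subsp. fetus is likeliest in a patient, but your plate does not establish it, since venerealis can withstand as much as 1.1% glycine. Retest in duplicate on 0, 1.0, 1.1, 1.2, 1.3 and 1.5% (w/v), using a McFarland 1 inoculum and three microaerobic days at 37°C. Enter presumptive subsp. fetus only if it clearly grows at 1.2% or higher. Evidence for this boundary is thin, so borrow genotyped fetus, venerealis and intermedius strains to check it on your agar. Until then, enter the species with the subspecies undetermined.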